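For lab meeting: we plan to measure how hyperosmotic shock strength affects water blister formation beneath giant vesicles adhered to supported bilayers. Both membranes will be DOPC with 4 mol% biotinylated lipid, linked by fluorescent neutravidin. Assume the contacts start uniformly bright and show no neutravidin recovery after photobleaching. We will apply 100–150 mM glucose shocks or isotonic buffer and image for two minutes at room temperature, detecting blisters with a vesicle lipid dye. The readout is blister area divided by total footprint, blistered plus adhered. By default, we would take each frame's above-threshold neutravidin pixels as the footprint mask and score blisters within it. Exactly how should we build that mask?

I need the denominator to include both adhered and blistered membrane, but a neutravidin threshold only tells me where fluorescent linker sits. A dark pixel could lie outside the contact, or it could lie beneath a blister that has lost its linkers. The default treats these identically.

Can I count on neutravidin staying under a blister? Uniform starting brightness rules out appreciable pre-existing holes, and the lack of recovery says that linkers barely diffuse or exchange at rest. It does not tell me how they respond to force. Their anchors are in DOPC, which is fluid at room temperature, so a crowded, apparently frozen layer could still be shoved aside by pressurized water. Moreover, a linker only a few nanometres long cannot span a visible blister. It must move aside or lose its attachment to one membrane, and if it rises with the vesicle it may leave the focal plane. Only linkers left on the supported bilayer would reliably keep that area bright.

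Wherever they are lost, my mask would exclude the very blister I want to count. A contact that is 30% blistered could score near zero, and stronger shocks could appear to produce less blistering. The isotonic control would not reveal this, since it should have no blisters to miss.

Bleaching over two minutes is a smaller concern, and that control will show it. I could freeze the pre-shock mask, but deflation can change the contact area, so I still want an outline for each frame. Filling that outline costs nothing if the blisters turn out to stay bright.

I will therefore use neutravidin to find each frame's outer contact boundary, fill all enclosed holes, and score blisters independently in the lipid channel. Because filling misses notches at the rim, I will overlay the channels and include edge blisters that the lipid dye shows to be closed pockets. The unfilled mask runs too great a risk of erasing the effect I am measuring.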